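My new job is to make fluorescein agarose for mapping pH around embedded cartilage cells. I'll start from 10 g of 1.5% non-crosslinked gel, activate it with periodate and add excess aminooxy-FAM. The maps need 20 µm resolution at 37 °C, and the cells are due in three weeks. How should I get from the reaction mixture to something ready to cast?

The awkward part is separating a little attached label from a lot of unattached label inside a solid. If the solid lets go slowly, the liquid around it can look clean long before the interior is.

Periodate activates only agarose's chain ends, so my bound signal will be small, and the network probably hangs on to the surplus. Even three weeks in water could leave roughly a fifth of the signal mobile. That dye could wander, reach the cells and distort maps that I'd be treating as readings from fixed positions.

So I won't spend those weeks changing water. I have 150 mg of polymer, which I'll filter and rinse with 100 mL water, 150 mL acetone and 5 mL DMSO. Keeping it dark, I'll dissolve it completely in 20 mL DMSO, add acetone until precipitation stops, filter, rinse and soak overnight in 200 mL acetone. Water and acetone rinses and two days' drying follow.

Before the cells arrive, I'll recast some and measure fluorescence recovery after photobleaching at several spots. The batch passes only if recovery is indistinguishable from zero.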